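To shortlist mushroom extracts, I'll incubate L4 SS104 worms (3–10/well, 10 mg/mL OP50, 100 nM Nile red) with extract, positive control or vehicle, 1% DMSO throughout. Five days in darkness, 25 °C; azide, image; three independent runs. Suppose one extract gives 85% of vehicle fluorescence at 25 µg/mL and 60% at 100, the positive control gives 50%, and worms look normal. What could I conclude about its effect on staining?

I first wonder whether the extract could simply dim the optical signal, since mushroom extracts can be coloured. It would need to remove 40% of the light, which seems unlikely at 100 µg/mL over the short path used to image a worm. DMSO and azide are matched, darkness limits bleaching, and SS104 is sterile when raised at 25 °C, so progeny should not complicate the comparison.

Next I consider what the signal represents. Nile red fed to live worms accumulates largely in intestinal lysosome-related organelles, and its brightness also depends on feeding and dye uptake, which can change in normal-looking animals. Those effects could account for the whole decrease, so they would matter greatly for a claim about fat. For a claim about staining, they are simply ways the reduction might arise.

Provided the three runs agree, I would conclude that the extract reduces vital Nile red staining in a concentration-related way, by about 15% at 25 µg/mL and 40% at 100 µg/mL, without obvious toxicity. The positive control's 50% reduction shows that the assay responded, and the higher dose is the firmer result. I would shortlist the extract, leaving any claim of fat loss to a triglyceride assay or fixed-worm staining.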